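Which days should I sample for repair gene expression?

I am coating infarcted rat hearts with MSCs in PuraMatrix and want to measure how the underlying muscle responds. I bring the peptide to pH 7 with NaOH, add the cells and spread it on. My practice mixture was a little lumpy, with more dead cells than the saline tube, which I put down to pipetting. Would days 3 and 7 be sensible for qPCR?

Fix delivery before choosing days, or a weak response may just reflect lost cells. Leave out the NaOH, which clumps PuraMatrix and increases MSC death. Sonicating the lumps rescues survival, but that material disappears from the heart within about an hour.

At surgery, combine equal volumes of 1.6–2.0% unneutralized peptide in 10% sucrose and cells in Hanks' balanced salt solution. Expect pH 4–5, which MSCs tolerate for an hour. This rests on sparse evidence, so check survival against saline and look for labeled cells on the heart an hour after closing.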